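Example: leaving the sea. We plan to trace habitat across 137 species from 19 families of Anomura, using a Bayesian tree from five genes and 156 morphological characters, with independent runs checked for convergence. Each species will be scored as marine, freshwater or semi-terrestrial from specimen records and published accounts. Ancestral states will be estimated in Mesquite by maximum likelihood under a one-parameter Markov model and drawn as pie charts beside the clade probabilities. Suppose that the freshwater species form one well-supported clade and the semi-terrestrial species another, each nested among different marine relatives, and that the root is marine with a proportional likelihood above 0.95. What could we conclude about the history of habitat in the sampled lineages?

Let's begin at the tips, with what each animal actually lives through. A freshwater aeglid hatches, feeds and breeds in fresh water, working constantly to retain salts. A land hermit crab begins as a larva in the sea, then comes ashore, breathes air and returns to the water's edge to release young. Could a record catch it in the wrong state? A single collection might, but we are scoring the species' way of life, backed by published accounts, and neither a trip to the surf nor a wait in a collecting bucket changes that. We would need to misclassify much of a clade to alter the story. We just remember that semi-terrestrial life can still depend on the sea.

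Now we follow those animals back down the branches. Our model gives every habitat change the same rate, although entering a river and climbing a beach make different demands, and our branch lengths measure character change rather than time. Could those assumptions be producing the answer? Let's draw the alternative. If the common ancestor had already left the sea, the marine relatives surrounding both clades would require several separate returns. That takes strongly unequal rates or very distorted branches, and nothing here suggests either. Simply counting changes gives two departures without using branch lengths at all. Another model might shift the pie slices, particularly near the transitions, but is unlikely to reverse the pattern.

So we can conclude that the sampled anomurans most likely had a marine ancestor and left the sea twice independently, once into fresh water and once into semi-terrestrial life, each along the stem of the corresponding clade. Neither habitat appears to have been a stepping stone to the other. The value above 0.95 is conditional on our tree and model, and unsampled or extinct lineages could add further transitions.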